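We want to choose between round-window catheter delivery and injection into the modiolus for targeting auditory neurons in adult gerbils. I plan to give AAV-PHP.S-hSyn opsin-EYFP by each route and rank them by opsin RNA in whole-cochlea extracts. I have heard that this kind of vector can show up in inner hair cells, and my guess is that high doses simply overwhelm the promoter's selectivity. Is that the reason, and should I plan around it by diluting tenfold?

The effect is real for at least one such construct. It labels inner hair cells in adult gerbils, and most of them after neonatal injection. Your explanation is plausible, but it has not been demonstrated. The capsid might enter hair cells easily at every useful dose, so you cannot count on dilution.

Whole-cochlea RNA pools both cell types. A route could gain signal by reaching hair cells or lose it by killing them, without any difference in neuronal delivery. Look at the cells before you grind up any ears:

1. Reserve about three ears per route at your working dose. Add one from an untreated gerbil, because the opposite ear can receive virus.
2. Fix for 1 hour in 3.7% formaldehyde, then give them 7 days in 0.12 M EDTA. Make 220 µm vibratome slices perpendicular to the modiolus, choosing one per turn with both hair cells and neurons. Thin sections are a reasonable alternative.
3. Apply antibodies to GFP (1:500), parvalbumin (1:200) and calretinin (1:500) for 72 hours at 4°C. Allow 48 hours for secondaries, then clear.
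4. In 30 µm stacks, count every inner hair cell and those with reporter above the non-neural background mean plus two standard deviations. Score the neurons too.
5. Read the totals first. A catheter can leave only around 30% of inner hair cells. Accept that a route spares them only if the row is intact and negative while neurons are positive.

If hair cells are labelled and you need specificity, your tenfold dilution is the first thing to try, followed by fresh counts. Keep it only if it spares hair cells and preserves useful neuronal labelling. Otherwise, change capsid or cassette and check again.

Unless both routes prove to spare the row, report the RNA as total cochlear expression and choose your route by the fraction of neurons labelled.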